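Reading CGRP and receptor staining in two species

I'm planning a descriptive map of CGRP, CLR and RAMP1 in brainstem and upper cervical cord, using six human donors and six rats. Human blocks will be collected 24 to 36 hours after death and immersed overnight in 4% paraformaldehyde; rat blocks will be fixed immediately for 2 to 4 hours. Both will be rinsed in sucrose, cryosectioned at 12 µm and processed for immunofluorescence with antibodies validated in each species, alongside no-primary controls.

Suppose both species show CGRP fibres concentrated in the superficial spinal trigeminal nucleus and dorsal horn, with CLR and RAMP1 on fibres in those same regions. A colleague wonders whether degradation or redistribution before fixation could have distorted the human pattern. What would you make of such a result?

Your colleague's question is easiest to judge by following the antigens from death to the slide. CGRP starts out packed in dense-core vesicles within axons and terminals. After death, axonal transport soon stops as ATP runs out, and the peptide can remain in place, be cleaved, or leak out. The vesicles protect much of it, particularly if the body is refrigerated. Whatever escapes is diluted, degraded or washed away, so it would give weaker staining or haze. CLR and RAMP1 are membrane proteins, which may lose epitopes but have little opportunity to leave their fibres.

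To create your result artificially, these molecules would have to accumulate on fibre-shaped structures in precisely the regions where they also occur in promptly fixed rats. That is implausible, especially as those regions are where CGRP-containing primary afferents terminate. Selective loss everywhere else would be an equally strained explanation. Some fading, beading and loss of sparse fibres is likely over 24 to 36 hours, but that would leave the dense superficial plexus recognisable.

The next opportunity for loss is fixation. Overnight immersion may mask more epitopes than the shorter rat fixation, while the centre of a thick human block may be underfixed. Once crosslinked, the antigens should stay put through sucrose, sectioning and washing. These differences could change brightness appreciably, but would hardly generate matching anatomy. Your antibody validation and no-primary controls address whether the final fluorescence belongs to the targets.

I would accept the result as evidence that the regional distribution of CGRP and its receptor components is broadly conserved between humans and rats. The delay is unlikely to have distorted that pattern. Report the postmortem intervals, and avoid treating weaker or absent human staining as a species difference. Showing that CLR and RAMP1 share individual fibres would require double labelling, but your descriptive map stands.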